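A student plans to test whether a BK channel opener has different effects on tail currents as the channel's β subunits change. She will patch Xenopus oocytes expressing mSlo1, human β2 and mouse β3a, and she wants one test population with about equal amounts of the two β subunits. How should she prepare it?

**Will equal cRNA doses do?** No. In oocytes, human β2 contributes roughly six times more than mouse β3a per unit coinjected.

**What should she inject?** She should use 4-, 8-, 12- and 24-fold β3a excesses over β2, keeping β2 and α weights equal.

**How does she choose among them?** She jointly fits their time courses of inactivation removal by trypsin, using single-subunit digestion constants and the β2 fraction p = sQ2/(sQ2 + Q3). Q2 and Q3 are β2 and β3a doses, and s is one shared fitted advantage. She tests the opener where p is closest to one-half.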